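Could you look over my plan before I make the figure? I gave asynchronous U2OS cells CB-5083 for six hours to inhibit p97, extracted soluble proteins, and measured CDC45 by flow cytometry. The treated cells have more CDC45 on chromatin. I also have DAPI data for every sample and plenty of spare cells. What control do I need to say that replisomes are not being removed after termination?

Most people would first compare DAPI profiles, but p97 inhibition appears to stall all phases together, leaving those profiles unchanged. Stalled forks also hold CDC45, so test whether cells advance.

Pulse with 10 µM EdU for 30 minutes before treatment, wash, and add drug or vehicle. Harvest at zero, three and six hours, and when controls finish replicating. Compare how far the EdU-positive cells move towards 4N. If treated cells keep pace and synthesise DNA normally, excess G2 CDC45 supports failed unloading. If they lag, your signal may include unfinished forks.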